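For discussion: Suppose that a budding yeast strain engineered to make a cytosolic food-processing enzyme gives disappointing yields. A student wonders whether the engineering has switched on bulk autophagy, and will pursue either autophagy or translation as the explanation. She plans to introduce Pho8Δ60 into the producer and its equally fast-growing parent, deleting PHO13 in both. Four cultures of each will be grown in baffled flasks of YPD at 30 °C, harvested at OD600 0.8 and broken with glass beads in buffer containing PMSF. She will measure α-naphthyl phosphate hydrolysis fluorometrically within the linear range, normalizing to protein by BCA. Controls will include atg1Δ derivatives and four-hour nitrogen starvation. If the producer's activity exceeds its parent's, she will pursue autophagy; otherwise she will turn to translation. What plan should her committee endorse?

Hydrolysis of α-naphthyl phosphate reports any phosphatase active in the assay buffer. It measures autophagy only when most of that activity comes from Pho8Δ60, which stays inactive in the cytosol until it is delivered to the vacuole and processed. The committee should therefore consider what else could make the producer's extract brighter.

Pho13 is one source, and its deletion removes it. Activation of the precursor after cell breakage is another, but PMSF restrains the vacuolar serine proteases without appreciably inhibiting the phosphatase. Conversely, could real autophagy fail to brighten it? Activated reporter must accumulate, and growth in YPD dilutes it twofold about every 90 minutes. Even with equal growth rates, a real difference could sink into background. Starved controls barely divide, so they escape this loss.

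The committee should require one small addition. Split each culture at OD600 0.3, arrest half with 200 mM hydroxyurea, which stops division without inhibiting TORC1, and assay at four and eight hours, keeping the untreated half in log phase. An Atg1-dependent rise in the producer alone means she should pursue autophagy. If both strains stay flat, turning to translation is reasonable. If the parent also rises, drug stress confounds the test and autophagy remains open.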